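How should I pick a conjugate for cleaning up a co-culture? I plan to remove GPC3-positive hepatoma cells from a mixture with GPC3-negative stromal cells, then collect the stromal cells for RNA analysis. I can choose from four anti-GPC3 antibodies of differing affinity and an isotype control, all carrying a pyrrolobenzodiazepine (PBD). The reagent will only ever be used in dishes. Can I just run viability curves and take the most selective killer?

Yes, that is the right way to choose here.

Viability curves can mislead when they are used to predict control of a solid tumor. A moderate-affinity, fast-dissociating anti-GPC3 PBD conjugate can look like isotype on a plate and still outlast tighter binders in mice at low doses. The tight binders stay close to vessels and leave the blood earlier, most likely through capture by the target.

Your reagent will spend its whole working life in a dish, however, so selective killing in culture is exactly the property you need. A conjugate that cannot beat isotype there is of no use to you.

Titrate all four candidates and the isotype on each cell type separately, using the medium and exposure time planned for the cleanup. Look for concentrations that remove the hepatoma cells while sparing the stroma, and at which the isotype does little. Confirm that window in the mixed culture, since released payload can reach neighboring cells. Then use the conjugate with the widest window.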